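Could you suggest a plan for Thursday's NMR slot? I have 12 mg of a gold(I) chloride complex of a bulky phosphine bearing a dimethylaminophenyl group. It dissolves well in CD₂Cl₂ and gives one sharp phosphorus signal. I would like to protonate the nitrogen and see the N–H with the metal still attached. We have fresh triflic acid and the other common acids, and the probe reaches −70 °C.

Most people would start with triflic acid, and so should you. That choice causes trouble with phosphine silver chlorides, where the labile metal precipitates as AgCl and leaves the proton on phosphorus. Those call for cold HCl, whose chloride apparently keeps silver bound and dissolved. Your metal is gold, which holds phosphorus much more firmly and has no comparable precipitation route.

Record a cold reference, add one equivalent of triflic acid to the chilled solution, and acquire again. Look for a new N–H, downfield N-methyl signals, and a ³¹P resonance without one-bond proton coupling.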